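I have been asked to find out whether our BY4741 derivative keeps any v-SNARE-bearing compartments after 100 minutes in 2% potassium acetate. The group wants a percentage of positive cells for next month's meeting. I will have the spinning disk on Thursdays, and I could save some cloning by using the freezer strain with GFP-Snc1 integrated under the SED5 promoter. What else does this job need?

A quick count with that strain would come out near zero and wrongly suggest that the compartments had disappeared. At this expression level, GFP-Snc1 disperses in nearly all acetate-starved cells, although matched GFP-Snc2 stays bright on a few enlarged puncta. The cause is unknown, so I could not even claim that native Snc1 was missing. I also need to identify the puncta, and either Tlg2 or Drs2 will do. I will integrate one N-terminal GFP at SNC2 under the SED5 promoter, confirm overlap with Drs2-3xmCherry, and take my percentage from that strain.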